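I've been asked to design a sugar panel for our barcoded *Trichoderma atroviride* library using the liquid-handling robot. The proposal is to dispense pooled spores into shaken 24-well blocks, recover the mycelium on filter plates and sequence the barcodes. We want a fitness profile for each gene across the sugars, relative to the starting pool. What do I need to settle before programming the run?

I should pilot agar alongside the blocks first. Wells still produce liquid mycelium, whose scores against the starting pool replicate badly (R roughly 0.1, versus 0.6 for plate-grown conidia). That difference is unexplained and could lessen with scoring against a control sugar. I'll run xylose and glucose in triplicate both ways, from one spore pool with matching starting samples, and compare correlation, scatter and known-mutant depletion on xylose-versus-glucose scores. If agar still clearly leads, I'll plate the panel and sequence new conidia.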